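Turning up a helpful step can eventually reduce what it delivers. In yeast engineered to destroy a tagged protein on receiving auxin, a receptor connects the target to the degradation machinery. The strongest receptor expression can clear less target than moderate expression, possibly because the two partners end up on different receptor molecules. Only a comparison with a milder setting reveals the penalty.

**Exercise.**

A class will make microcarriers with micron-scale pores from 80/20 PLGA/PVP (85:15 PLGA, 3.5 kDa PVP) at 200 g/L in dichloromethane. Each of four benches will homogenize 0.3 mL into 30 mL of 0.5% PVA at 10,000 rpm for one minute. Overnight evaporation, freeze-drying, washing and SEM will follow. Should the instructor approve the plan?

**Solution.** Every bench uses the same strong driving force, so if performance peaks at a weaker one, nobody will see it. The oil is 1% of the bath, at or below dichloromethane saturation of roughly 1–1.5% v/v, which makes hardening very fast. Hardening speed matches receptor level, and pore size matches target clearance, although no mechanism is shared. All four benches will get submicron pores, and their agreement may persuade them that the blend can do no better. One untested explanation is that PVP domains are immobilised while still small.

Unlike the yeast fix, this one means adding more of something, and only a little more. Pore size peaks at micron scale around 2–2.5% oil, somewhat above saturation, and collapses from 3%. The instructor should make 0.6 mL the standard volume. Since the window is based on one formulation, the other three benches should use 0.45, 0.75 and 0.9 mL, and the class should choose its final ratio from the SEM measurements.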